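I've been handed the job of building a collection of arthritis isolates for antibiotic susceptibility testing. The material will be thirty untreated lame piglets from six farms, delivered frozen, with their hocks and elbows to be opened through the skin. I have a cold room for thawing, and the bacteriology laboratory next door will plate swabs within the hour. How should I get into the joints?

Losing delicate organisms in transit would be the obvious concern, but an hour's wait is too short to trouble me.

What matters more is that I must cross one bacterial habitat to sample another. Unless the outer one is properly cleared, its residents get collected under the inner one's label. A quick burst of heat looks thorough, yet probably spares whatever lies in recesses.

If I simply seared these legs, survivors among the hairs and folds could reach my swabs. I might bank skin strains of Staphylococcus hyicus as arthritis isolates, and report susceptibilities for bacteria that never made a piglet lame.

So I'll remove the dirt, wet the skin with 70% alcohol and let it evaporate. With the bottle and wipes moved away, I'll flame for 2–4 seconds, cut with a fresh blade and swab the synovial membrane without touching the edges. Support for the extra step is modest, and I should still expect nearly a third of cultures to be mixed. I'll therefore take a normal-looking opposite joint first as a control, and favour isolates growing pure and plentifully from joints with lesions.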